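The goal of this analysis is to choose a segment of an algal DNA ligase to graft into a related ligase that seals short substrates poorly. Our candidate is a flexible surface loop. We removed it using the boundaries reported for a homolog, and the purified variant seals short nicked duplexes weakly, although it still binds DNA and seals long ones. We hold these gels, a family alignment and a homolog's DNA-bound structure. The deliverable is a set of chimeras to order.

A deletion reports on every residue it removes, and an annotated loop can include ordered hinge residues that position the substrate. One such residue could explain our whole defect, in which case grafting the flexible body would have no support. Our controls leave this open, since a ligase can bind DNA while aligning it badly, and a lost contact may matter only on short substrates. Chimera design will therefore follow these steps.

1. We will locate both endpoints on the DNA-bound structure and mark nearby residues that touch DNA. Where the structure is uninformative, we will mark conserved edge residues, especially arginine and lysine.
2. We will delete only the disordered, variable interior, retaining everything marked. This construct carries the most weight in the grafting decision.
3. We will restore the suspect boundary residue alone to the existing deletion. If no suspect stands out, we will shorten that deletion from each end separately.
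4. We will replace each suspect with alanine in the full-length ligase.
5. We will assay all variants beside wild type on the short substrate, across a thousandfold range of enzyme at a fixed time, and report the concentration giving equal sealing. A single generous dose could make very different enzymes look alike.

If the interior deletion and the restored construct are active while the alanine mutant is impaired, we will assign the defect to the hinge, shelve the graft and check whether the recipient already has that residue. If the interior deletion is folded yet impaired, the body probably contributes and remains a candidate. We will then mutate its conserved residues in combination, since they may substitute for one another.

Either verdict covers only this ligase on this substrate. Whether the loop benefits the recipient must be measured in the chimeras themselves.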